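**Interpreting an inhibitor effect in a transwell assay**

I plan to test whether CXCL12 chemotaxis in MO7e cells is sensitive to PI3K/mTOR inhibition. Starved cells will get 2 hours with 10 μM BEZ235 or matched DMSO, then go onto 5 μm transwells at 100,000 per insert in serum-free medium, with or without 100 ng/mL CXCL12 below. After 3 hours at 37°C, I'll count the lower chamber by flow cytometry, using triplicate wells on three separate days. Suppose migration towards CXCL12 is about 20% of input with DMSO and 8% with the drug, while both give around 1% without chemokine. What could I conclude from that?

Let's imagine we reach the wrong conclusion despite clean DMSO and no-chemokine wells. What could they miss? Dying cells would also stay upstairs, and a 1% baseline is too low to reveal that reliably. But subtracting background takes us from 19% to 7%, so death alone would have to disable nearly two-thirds of the responsive cells within five hours. Starved MO7e cells are somewhat vulnerable, but BEZ235 is mainly cytostatic over that interval, making such a loss unlikely. A viability stain on parallel cells at five hours would confirm this.

We could also be blaming the wrong target. At 10 μM, BEZ235 can inhibit related kinases such as DNA-PK and ATM. However, these are much less plausible drivers of a rapid migration defect than PI3K and mTOR, which act downstream of CXCR4. The dose limits our claim of specificity without making an off-target explanation likely.

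So we can conclude that BEZ235 reduces CXCL12-induced migration by about 63%, supporting a substantial PI3K/mTOR contribution. The treated cells still respond at eight times background, so inhibition is partial. We haven't separated PI3K from mTOR, or direction sensing from stimulated motility, but the migration is drug-sensitive, as you set out to test.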